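A citrus breeder would naturally assume that a stem containing DNA from the greening bacterium is susceptible. But on an infected rootstock, a shoot can have positive stems, negative leaves and wood that passes on no disease. Probably the rootstock keeps sending up bacteria, which PCR detects dead or alive.

An enzyme engineer likewise assumes that a gene sealed in a lipid bubble is copied only when its own enzyme makes the necessary nucleotide. Yet useless genes multiply alongside productive bubbles, probably fed by escaping nucleotide. Both people are probably reading something imported as proof of something working on the spot.

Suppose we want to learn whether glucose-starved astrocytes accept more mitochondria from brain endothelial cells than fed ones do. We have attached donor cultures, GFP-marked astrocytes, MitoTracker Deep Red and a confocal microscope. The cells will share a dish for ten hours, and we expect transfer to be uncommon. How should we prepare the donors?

Our evidence, too, will be a molecule that can arrive from a rich source next door. The donors correspond to the rootstock or the productive bubbles, and the dye to the DNA or nucleotide. Astrocytes that merely absorb it will count as recipients, and may bury any effect of starvation.

Neither comparison tells us the cure, which comes from experience with this dye. Donors go on releasing it after rinsing and need about a day to clear. So stain them the day before, at 100 nM for 20 minutes at 37°C. Rinse, wash five times, and rest them attached in dye-free medium overnight to 24 hours. Wash twice more after harvest. Then verify, with donors held in 0.4 µm inserts, that both fed and starved astrocytes stay near background for ten hours.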